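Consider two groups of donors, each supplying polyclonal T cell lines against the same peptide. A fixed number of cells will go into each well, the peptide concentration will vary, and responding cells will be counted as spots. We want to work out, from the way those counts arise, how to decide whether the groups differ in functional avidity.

Compare the lowest positive concentration as well as EC50, then test any difference on curves scaled to their own maxima.

To see why, write the count at concentration c as S(c) = B + N × F(c). Here B is background, N is the top response above background, and F(c) is the fraction of responsive cells triggered at that dose. EC50 is where F equals one half. It says little about the most sensitive few percent of cells, so two lines can share an EC50 and differ at low doses.

Short-term Gag293-specific CD4+ lines show this pattern in IFN-γ ELISPOT. Those from HIV controllers respond at much lower doses than those from treated patients, with similar EC50s. A high-avidity minority is the likely, though unproven, explanation. The pattern isn't universal, since CMV peptides show no such split between those groups, and an untested system needs its own look.

First, then, we must observe F all the way down. Dilute serially from 4 µM to about 10 pM, extending the series until every line meets background before the final step.

Second, estimate B from several wells without peptide, and record the lowest concentration where S(c) ≥ 2B.

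Substituting gives F(c) ≥ B/N, so this endpoint depends on background and response size as well as sensitivity. A line with five times the N passes with one fifth the fraction of its cells responding, even when F is identical.

Third, therefore, make sure B is comparable between groups, and remove N by computing F(c) = (S(c) − B)/N for every line.

Finally, compare F across all lines in both groups. If a low-dose difference remains, report it together with EC50. If the curves lie on top of each other, retain EC50 for avidity and report N separately.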